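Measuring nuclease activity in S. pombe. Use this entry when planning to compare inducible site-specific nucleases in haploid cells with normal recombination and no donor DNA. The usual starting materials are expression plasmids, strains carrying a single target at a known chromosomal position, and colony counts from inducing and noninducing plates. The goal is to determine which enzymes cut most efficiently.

1. Locate the target. If nothing essential lies distal to it, search inward to the first essential gene for repeats shared with chromosome ends. Degradation can reach a repeat some 20 kb away, where recombination supplies a new end, so nearly all cut cells may survive.
2. Prefer an internal site with essential genes on both sides and no nearby flanking direct repeats, because survival reports activity only when breaks kill.
3. Test active and inactive enzymes by Southern blot within hours of induction. Evidence covers few loci, and efficient cutting with normal plating invalidates survival scoring.
4. At lethal sites, divide induced by uninduced colony-forming units and normalize to a no-site control. Lower means more active.
5. At terminal sites, add a distal marker, induce without selection, recover without inducer and replica-plate. Score loss above uninduced background, exclude silencing by PCR, and validate against measured cutting.
6. Shorten saturating inductions to separate strong enzymes.
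7. Map survivors by PCR tens of kilobases inward and sequence junctions before blaming weak cutting.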